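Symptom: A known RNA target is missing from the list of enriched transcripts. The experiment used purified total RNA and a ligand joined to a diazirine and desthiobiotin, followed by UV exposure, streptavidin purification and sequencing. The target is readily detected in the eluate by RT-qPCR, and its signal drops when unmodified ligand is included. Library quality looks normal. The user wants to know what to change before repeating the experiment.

Likely cause: Too much other RNA was captured with the target. A preattached tag or its linker can apparently bind RNA weakly and be crosslinked in place. Successful target competition does not exclude this.

Diagnosis: Measure the target and two unrelated transcripts, calculating percent input as 100 × f × 2^(Ct_input − Ct_pulldown), where f is the fraction reserved as input. Substantial capture by a tagged probe lacking the ligand points to this problem.

Remedy: Switch to a probe with a small terminal alkyne. Irradiate, ethanol-precipitate, and then couple desthiobiotin azide with copper, THPTA and ascorbate before cleanup and capture. Do this even with scarce RNA, although about half may be lost. Select the concentration between 10 and 100 µM that best separates target from unrelated recovery. Sequence triplicates against a matched ligand-free alkyne probe, and check coverage, since undepleted rRNA can leave few messenger RNA reads.

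Limits: Support comes from one bacterial system, and selectivity with ordinary biotin or below 10 µM is unestablished. Keep a pretagged design only if its ligand-free counterpart captures little RNA at your working dose.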